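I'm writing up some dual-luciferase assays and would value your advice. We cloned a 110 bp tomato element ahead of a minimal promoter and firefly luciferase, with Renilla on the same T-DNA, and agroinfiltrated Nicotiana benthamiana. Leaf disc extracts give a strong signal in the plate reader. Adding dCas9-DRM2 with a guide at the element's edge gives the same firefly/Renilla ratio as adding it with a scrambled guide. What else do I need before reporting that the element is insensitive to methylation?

You need to try removing methylation. The leaf may already have methylated your element, leaving DRM2 little to add, and Renilla normalization cannot reveal that. Your strong signal could even depend on methylation.

Repeat the assay with dCas9 fused to the human TET1 catalytic domain, using dead TET1 and dCas9 alone as binding controls. Editing appears local, so test a central guide and each terminal guide separately against scrambled, within the same leaves. Include the minimal promoter alone and a known methylation-independent element, neither of which should respond.

From each plant's firefly/Renilla values, calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), and test log R against zero across plants. R below one means methylation supports activity, while R above one means it represses activity.

The evidence for host methylation is indirect and rests on one element, and your DRM2 might simply be weak. Bisulfite sequence the reporter with scrambled and targeting guides, and accept a null only if methylation changed. If the leaf looks saturated, move the methyltransferase test to budding yeast, where only a positive result will be informative.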